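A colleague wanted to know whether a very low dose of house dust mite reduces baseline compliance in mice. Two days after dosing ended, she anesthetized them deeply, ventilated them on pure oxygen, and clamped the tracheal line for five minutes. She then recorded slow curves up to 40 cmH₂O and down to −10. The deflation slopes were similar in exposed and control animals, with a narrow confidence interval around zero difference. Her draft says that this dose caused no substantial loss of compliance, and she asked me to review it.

The usual approach is to compare group means and take a tight null result at face value. Its flaw in dust mite work appears when the values come from oscillometry or partial loops begun in aerated lungs. Those readings may move by only 3–6% while compliance over the full range drops by about 35%, so their precision offers no reassurance.

That flaw is absent here. Oxygen ventilation followed by clamping removed the gas before she recorded anything, and her curves then covered the whole volume range. She has already measured the quantity in which a large deficit would show, and her confidence interval applies directly to it.

My review therefore asks only for routine checks. The system should have been free of leaks, gas absorption should have been complete, and the same linear pressure window should have been fitted for every mouse. She can then report the difference and its interval, describe the maneuver, and keep her conclusion for this dose and time point. No further animals are needed.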